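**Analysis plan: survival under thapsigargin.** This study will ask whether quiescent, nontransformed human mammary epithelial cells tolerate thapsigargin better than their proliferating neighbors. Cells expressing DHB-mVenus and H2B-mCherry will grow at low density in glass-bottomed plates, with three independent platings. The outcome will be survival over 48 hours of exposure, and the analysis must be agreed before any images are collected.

The obvious analysis would compare two groups defined at dosing. We will not rely on it, because unfolded-protein stress rapidly moves many of these cells from cycling into quiescence. Similar survival could then conceal protection.

**Classification.** We will measure the cytoplasmic/nuclear DHB ratio at 12-minute intervals, from 20 hours before treatment onward. Lineages will be classed as already quiescent, converting or persistently cycling. Conversion requires either daughters at or below 0.5 from 3 hours after anaphase, or a decline below 0.6 without mitosis.

**Primary comparison.** Each class will have a Kaplan–Meier curve, with lineage death defined by H2B condensation without division in its last member. We expect persistent cyclers to fare worst.

**Cross-check.** Wild-type and p21-knockout cells will receive thapsigargin or vehicle. We expect substantially poorer knockout survival under stress, which supports protection without excluding p21's effects on apoptosis.

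**Decision rule.** Because deaths before conversion may bias the comparison, we will reclassify lineages alive at 12 hours and count only later deaths. We will attribute a benefit to conversion only if it remains.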